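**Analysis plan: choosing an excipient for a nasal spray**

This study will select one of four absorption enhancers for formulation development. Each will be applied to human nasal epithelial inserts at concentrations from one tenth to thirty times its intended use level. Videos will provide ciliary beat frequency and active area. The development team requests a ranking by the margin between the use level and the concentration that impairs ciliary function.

Survival will be classified before margins are calculated. Both video measures depend on the same pixel changes and can rebound in dead tissue, so an area filter could let a destructive enhancer rank first.

Filmed inserts with resazurin viability below 50% of matched vehicle, corroborated by high lactate dehydrogenase release, barrier collapse or cell loss, will be excluded from both fits. Their concentrations will be reported as cytotoxic and cannot count as tolerated. The unvalidated cutoff will be checked against pilot histology and locked. Rankings will be recalculated at 30%, at 70% and without exclusions.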